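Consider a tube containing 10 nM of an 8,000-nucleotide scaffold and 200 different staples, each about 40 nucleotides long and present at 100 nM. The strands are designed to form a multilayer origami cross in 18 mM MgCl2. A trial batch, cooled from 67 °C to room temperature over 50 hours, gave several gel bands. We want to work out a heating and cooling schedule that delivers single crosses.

The telling detail is that the scaffold is 200 times heavier than a staple, which makes folding visible by light scattering. For small, dilute particles, intensity follows I ∝ ΣnM², where n is molar concentration and M is mass.

Scaffolds contribute 10 × 8,000² = 6.4 × 10⁸, whereas staples contribute only 20,000 × 40² = 3.2 × 10⁷. Folding doubles M, ideally quadrupling the scaffold term, although finite particle size reduces the rise.

Consequently, after denaturing, record intensity for 30 minutes at each descending degree. Large rises locate folding, and plateaus show when each step is done. This can take just 1–4 hours, sometimes above 60 °C.

Once the scaffolds are folded, additional warm time offers little benefit, while encounters between crosses continue. That probably explains the extra bands after 50 hours. The schedule follows: hold 67 °C for 15 minutes, hold each rising step until its plateau, and cool rapidly to 4 °C.

Dimerization also raises ΣnM², so verify monomers by gel and imaging. The association explanation rests on limited evidence, and some designs may require longer.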